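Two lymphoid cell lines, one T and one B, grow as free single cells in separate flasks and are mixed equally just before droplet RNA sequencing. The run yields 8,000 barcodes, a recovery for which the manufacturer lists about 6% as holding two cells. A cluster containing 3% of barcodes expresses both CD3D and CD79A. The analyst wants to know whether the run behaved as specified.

Loading figures understate doublets when tissue neighbors, especially epithelial ones, remain attached after digestion. These lines grew apart and unattached, so their pairing follows chance and the usual calculation holds.

Let d be the doublet rate, and let p and q be the lines' proportions. A pair contains T then B with probability pq, and B then T equally often. Mixed barcodes therefore make up 2pqd, or 2 × 0.5 × 0.5 × 0.06 = 3%. That matches the cluster. Remove it, filter at the listed rate and proceed.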